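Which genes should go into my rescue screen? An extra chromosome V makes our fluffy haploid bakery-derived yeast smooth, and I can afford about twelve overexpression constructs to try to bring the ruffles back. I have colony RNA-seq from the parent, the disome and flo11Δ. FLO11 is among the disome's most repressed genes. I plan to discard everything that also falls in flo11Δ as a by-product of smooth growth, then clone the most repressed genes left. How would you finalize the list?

Best answer: Change that filter first, because it could discard your best candidates. Deleting FLO11 alters many genes and represses its own regulators TEC1 and MGA1. Your disome represses FLO11, so it may share that response, including changes that help cause smoothness. Losing the ruffles can itself have very little effect on expression. You need a smooth control that leaves FLO11 largely active.

1. Delete CIS3 in the euploid parent. Keep two independent isolates each of cis3Δ and flo11Δ. If cis3Δ remains fluffy, try other structural genes.

2. Grow and sequence them alongside the parent and disome. Exclude chromosome V from normalization, calculate log2 fold changes against the parent, and subtract one from the disome's chromosome V values.

3. Confirm that the new control retains most of the parent's FLO11 expression. A modest dip, to around two-thirds, is acceptable.

4. Among equally smooth mutants, choose the one with the smallest response, judged by the number of changed genes and the mean absolute log2 fold change. Anything caused by smoothness should appear even there.

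5. Plot each deletion against the disome and compare magnitudes among the strongest responders. Genome-wide correlation can conceal a large difference between the controls.

6. Set aside genes that change by similar amounts in all smooth strains as candidate by-products. Keep those shared with flo11Δ but absent from the quiet control, labeled as consistent with reduced Flo11. Also keep those unique to the disome, which point to other effects of the chromosome.

7. Fill your twelve slots with repressed genes from both retained groups, favoring regulators. Reserve one for FLO11, to test whether restoring it reverses the shared changes.

The support for cis3Δ comes from one background on rich medium, so inspect it on your own plates. Its colony edges may stay irregular, it may have side effects, and whole-colony RNA can hide local responses. Feedback from Flo11 also remains an inference.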